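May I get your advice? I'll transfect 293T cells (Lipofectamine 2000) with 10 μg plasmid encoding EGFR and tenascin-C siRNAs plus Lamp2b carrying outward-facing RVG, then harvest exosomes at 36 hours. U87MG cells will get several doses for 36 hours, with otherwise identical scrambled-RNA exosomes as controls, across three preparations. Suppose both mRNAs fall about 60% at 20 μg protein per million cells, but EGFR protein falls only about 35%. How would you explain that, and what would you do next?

I first wonder whether RVG-Lamp2b could hamper siRNA loading or uptake. But the peptide faces outward, away from the cargo, and a 60% fall in both mRNAs shows that functional siRNA is arriving. Poorer delivery would weaken mRNA and protein knockdown together, so it would not explain the gap.

Next I think about timing. The exosomes must enter and release their cargo before the mRNA falls, and existing EGFR must then be degraded or diluted by division. If I allow roughly 12 hours for silencing to develop and assume an effective protein half-life of roughly 20 hours, the remaining 24 hours takes the protein a little over halfway towards its eventual 60% reduction. That gives about 34%, so ordinary turnover is enough.

I would read this as real knockdown with the protein lagging behind. Next I would measure mRNA and protein at 24, 36, 48, 72 and 96 hours at the same dose, with matched scrambled controls and blots in their linear range, redosing at about 48 hours if the mRNA rebounds. I expect the EGFR reduction to approach 50 to 60%. Only if it stalls despite sustained mRNA suppression would I measure receptor turnover directly.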